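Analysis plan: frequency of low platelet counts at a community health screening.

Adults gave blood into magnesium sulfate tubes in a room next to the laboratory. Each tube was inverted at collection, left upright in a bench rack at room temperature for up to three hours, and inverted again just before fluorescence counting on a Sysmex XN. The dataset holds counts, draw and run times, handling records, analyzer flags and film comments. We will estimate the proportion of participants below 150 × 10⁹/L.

A hasty analysis that raised these counts to allow for the wait would understate the prevalence of thrombocytopenia. Such an allowance is needed when magnesium sulfate or citrate tubes are kept rotating, because clumping then removes around 30% of the count within three hours. Citrate loses about half that much even at rest. Our samples were in magnesium sulfate and stood in a rack, where the expected change is negligible. We will therefore analyze the counts as measured.

1. We will verify the tube type, elapsed time, storage and counting mode for every record, and list any departures from the protocol.

2. We will exclude clotted or underfilled samples and runs with failed controls. Flagged samples will receive routine film review, and those with clumps will be recollected. All exclusions will be reported with their reasons.

3. We will apply no multiplier. The 1.1 dilution correction belongs to citrate, and an allowance for rotation would turn a truly low value of 120 into an apparently healthy one of 170 or more.

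4. We will calculate prevalence as the number of participants with a valid count below 150 × 10⁹/L divided by the number with any valid count, and give a 95% Wilson confidence interval. We will also present the median count and interquartile range.

5. We will repeat the calculation without records that departed from the protocol, to show whether they affect the answer.

6. Participants with low results will be offered the usual confirmatory count and clinical review.

Evidence on stability covers only a narrow range of instruments and conditions. If screening later involves transport, other temperatures or another analyzer, we will first compare duplicate fresh and held counts under those conditions. The confidence interval for the typical percentage change must fall inside ±4.5% before those samples are pooled with these.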